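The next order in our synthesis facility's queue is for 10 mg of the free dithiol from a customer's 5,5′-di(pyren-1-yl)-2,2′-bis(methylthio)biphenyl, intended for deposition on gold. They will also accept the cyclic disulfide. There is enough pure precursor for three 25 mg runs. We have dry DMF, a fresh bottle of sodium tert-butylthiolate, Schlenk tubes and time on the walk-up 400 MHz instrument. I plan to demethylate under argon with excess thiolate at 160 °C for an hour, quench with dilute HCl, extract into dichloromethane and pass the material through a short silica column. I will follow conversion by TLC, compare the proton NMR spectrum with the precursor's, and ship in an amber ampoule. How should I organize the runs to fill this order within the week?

Each 25 mg run is about 39 µmol and can give at most 24 mg, so one run at a little over 40% fills the order. Air oxidation matters little because the disulfide is acceptable, and incomplete demethylation will be obvious from the remaining methyl singlet.

My real concern is what happens after the first methyl comes off. That intermediate holds an arylthiolate right beside the other ring's carbon bearing SMe. It can either wait for a second tert-butylthiolate or close a five-membered ring and expel methanethiolate, giving the dipyrenyl dibenzothiophene. The ring is not strongly activated, but an intramolecular attack at 160 °C in DMF seems a serious risk, although I cannot predict the ratio. Only the second demethylation speeds up with more reagent, so concentration matters. Five equivalents in several milliliters would be only about 0.05 M, and longer heating would not recover sulfur already lost.

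My planned checks could pass that product. The dibenzothiophene would give a new spot and a symmetrical aromatic spectrum with neither SMe nor SH, just as I would expect for the disulfide. Comparison with the precursor would not reliably separate them, and the customer might find out only when deposition failed. Their nominal masses do separate them, at 618 for the dithiol, 616 for the disulfide and 584 for the dibenzothiophene.

I will run just one portion on day one, at high thiolate concentration, about 20 equivalents in 1 mL of DMF, and send the isolated product out for a rush APCI or MALDI mass spectrum before touching the rest. If it shows 618 or 616 with a clean NMR spectrum, I will ship, repeating only to make up weight. If it shows 584 alone, I will keep the remaining 50 mg and tell the customer that the order needs a low-temperature reductive cleavage and possibly more time.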